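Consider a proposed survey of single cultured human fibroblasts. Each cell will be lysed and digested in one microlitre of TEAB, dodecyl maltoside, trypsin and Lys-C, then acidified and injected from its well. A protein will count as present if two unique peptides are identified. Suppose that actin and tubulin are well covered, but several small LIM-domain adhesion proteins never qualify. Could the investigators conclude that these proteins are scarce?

The inference treats detection as a measure of amount, although the method leaves one kind of reactive group free to take several forms. Wherever a readout accepts only some forms of a molecule, composition can masquerade as scarcity. Good signals from molecules of different composition offer little reassurance.

LIM domains are rich in cysteine, and nothing in this mix keeps cysteine reduced. Peptides containing it can go unidentified, probably because they are disulfide-linked or otherwise oxidized. Actin and tubulin have plenty of other peptides to offer, whereas a small LIM protein may fall short of the required two. The survey would then call it scarce without justification.

The investigators should include a reductant and omit only the alkylation. A suitable start is 1 mM dithiothreitol in freshly made master mix. After two hours at 50 °C, adding 3 µL of 0.5% TFA brings the pH to about 2 and helps preserve the free thiols. Samples should stay cold and be searched without fixed carbamidomethylation.

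Protein identifications may rise by somewhat under a tenth, but findings differ between laboratories. Before interpreting any absence, they should compare size-matched fibroblasts with and without dithiothreitol on one plate, checking whether cysteine peptides return and whether the missing proteins then qualify.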